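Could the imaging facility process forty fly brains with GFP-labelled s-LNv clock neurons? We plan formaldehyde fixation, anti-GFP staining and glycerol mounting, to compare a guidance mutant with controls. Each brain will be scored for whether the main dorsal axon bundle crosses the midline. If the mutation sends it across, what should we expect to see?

Expect a stained bundle running into the opposite hemisphere in affected mutants, and stopping well short in controls.

Your request resembles one in which preparation erases part of the specimen. Fixation strips thin filopodia from s-LNv boutons, probably because they are poorly stabilised, so protrusion counts need freshly dissected, unfixed brains. For that loss to mislead, though, the vanished structures must contribute to the score.

Yours depends on the route of a whole bundle. The filopodia may well disappear from these samples, but losing them cannot move an axon across the midline. Send all forty, and we will fix, stain and mount them as proposed, then take stacks spanning both hemispheres for blind scoring.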